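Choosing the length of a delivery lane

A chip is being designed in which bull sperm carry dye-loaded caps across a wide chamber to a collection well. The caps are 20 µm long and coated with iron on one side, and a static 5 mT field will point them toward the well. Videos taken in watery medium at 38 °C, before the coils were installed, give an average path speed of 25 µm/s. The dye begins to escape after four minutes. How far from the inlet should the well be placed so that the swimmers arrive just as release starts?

Multiplying 25 µm/s by 240 seconds gives 6 mm, but this assumes that the field only sets direction. A static field of 5–10 mT can also make capped sperm about 1.6 times faster. The tail beats just as often, yet each beat carries the cell farther, probably because restraining the head's side-to-side swing changes the waveform. How the head is held can matter as much as drag.

The starting estimate is therefore 1.6 × 25 = 40 µm/s, or 9.6 mm of path. A well at 6 mm could receive its cargo a minute and a half early.

The factor rests on limited evidence, so calibrate before making the chip:

1. Film swimmers with and without the working field for three seconds at about 500 frames per second.
2. Smooth positions over 0.1 seconds and compare path speeds.
3. Confirm that switching the field changes one swimmer's speed reversibly, and that empty caps do not drift.
4. Measure guided progress per second toward the well, since helical paths waste distance. Multiply that rate by 240 seconds to place the well.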